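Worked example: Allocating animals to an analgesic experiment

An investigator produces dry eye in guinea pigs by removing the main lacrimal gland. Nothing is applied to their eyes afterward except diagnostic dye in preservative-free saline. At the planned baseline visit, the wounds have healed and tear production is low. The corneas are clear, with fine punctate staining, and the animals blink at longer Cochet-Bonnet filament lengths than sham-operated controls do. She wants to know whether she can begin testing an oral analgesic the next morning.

She can begin as planned. A baseline is suitable when animals display the condition to be treated, and these have dry, hypersensitive eyes without gross injury.

Timing needs special care when guinea pigs receive continuous 0.2% benzalkonium chloride with scopolamine. That regimen leaves the cornea swollen, sometimes ulcerated and almost insensitive around day 10, probably through acute chemical injury. Hypersensitivity follows by about day 21, so the baseline must wait until then.

Here the dryness comes from gland removal, and the corneas have never been exposed to the preservative. There is no chemical injury to wait out, and the examination agrees. A delay would only prolong the animals' discomfort.

She should therefore use the current readings, randomize animals to drug or vehicle with baseline sensitivity balanced, and have a masked observer test both groups on the same days. Spontaneous blinks are counted before filament contact, and the animal is the unit of analysis. A shift toward sham thresholds relative to vehicle, without sedation or corneal deterioration, supports analgesia.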